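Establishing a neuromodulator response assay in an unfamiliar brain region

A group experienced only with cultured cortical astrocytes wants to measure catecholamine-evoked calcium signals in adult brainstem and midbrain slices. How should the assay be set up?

Start with astrocytic GCaMP and bath norepinephrine in one nucleus, using cortical slices as a positive control for your technique.

- Use Aldh1l1-CreERT2 with a GCaMP6f reporter to compare regions, or inject AAV5-GfaABC1D-GCaMP6f three weeks ahead for a single site. AM dyes load adult tissue poorly, and SR101 is unreliable in brainstem.
- Perfuse with cold NMDG solution and cut at 250 µm. Recover in NMDG for about 10 minutes at 34 °C, then for an hour in holding ACSF at room temperature.
- Image at 1 to 2 Hz and 32 °C, perfusing at 2 to 3 mL/min. Focus at least 30 µm deep, preferably with two-photon, though confocal works.
- Record five minutes of baseline, apply 10 µM norepinephrine for one to two minutes, and wash for 15. Try dopamine at 10 to 100 µM. Both oxidize, so prepare them fresh with ascorbate and run a matching vehicle.
- Include 0.5 to 1 µM TTX to reduce indirect effects. Test prazosin as well as dopamine antagonists, because dopamine can recruit adrenergic receptors.

Expect more localized signals than in culture, so analyze processes and somata separately, with mice as replicates. Finish with 100 µM ATP. If that also fails, check slice health and drug delivery before calling the region unresponsive.

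In the ventral tegmental area, somatic norepinephrine responses range from strong to undetectable between labs, so confirm them in your own wild-type slices before testing blockers or knockouts. ATP can be weak there, so don't reject a slice on that alone.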